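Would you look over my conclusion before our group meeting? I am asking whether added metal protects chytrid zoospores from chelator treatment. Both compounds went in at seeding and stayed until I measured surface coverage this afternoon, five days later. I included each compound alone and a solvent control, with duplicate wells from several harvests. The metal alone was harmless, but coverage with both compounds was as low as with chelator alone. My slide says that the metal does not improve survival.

Your only measurement was taken with the chelator still in the wells. Under those conditions, survivors may be unable to enlarge, which leaves them nearly indistinguishable from dead spores by coverage. A claim about survival requires giving them a chance to grow.

1. Save this afternoon's images as the end-of-exposure reading.
2. Give every well fresh medium with neither compound, handling all groups alike. Confirm that spores remain, and gently pellet and return any that float.
3. Wait roughly four days, or longer for a slow species, then image with the same settings and look for sporangia.
4. At each reading, compute metal-plus-chelator coverage minus chelator-only coverage, keeping harvests as your independent replicates.

A positive difference that emerges after the change means the metal helped spores remain capable of recovery. Should both groups rebound equally, repeat with stronger chelation. Should neither rebound, use a weaker or briefer treatment.

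Few species have been examined, so yours may show no benefit. For now, have the slide say that growth was not restored and survival is still being tested.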